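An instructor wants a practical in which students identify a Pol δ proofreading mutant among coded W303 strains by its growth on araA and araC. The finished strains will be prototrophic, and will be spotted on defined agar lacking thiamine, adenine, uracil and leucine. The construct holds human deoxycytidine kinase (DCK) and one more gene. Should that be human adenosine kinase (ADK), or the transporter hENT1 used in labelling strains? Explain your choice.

Model answer: The choice is between improving two consecutive steps, the import of an inactive compound and its conversion to an active one. Reinforcing a step that is already adequate gains little if the other remains slow. With two compounds, each also needs an enzyme that accepts it readily.

DCK is well suited to araC but relatively inefficient with araA, and yeast's own adenosine kinase confers no useful sensitivity. Choosing hENT1 therefore risks an araA plate on which the coded strains look alike, although the extent of the weakness is unknown. Students might then decide that proofreading protects against only one of the drugs.

Which step limits cannot be deduced from the pathway alone. It is a known property of W303 on this medium that native import is sufficient and the first phosphorylation is the chief deficiency. ADK plus DCK makes it sensitive to both drugs. The assignment of araA to ADK and araC to DCK rests on their known substrate preferences.

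The instructor should choose ADK, express it from the TEF1 promoter with DCK from the ADH1 promoter, and integrate the construct at LEU2. The medium should stay as specified, because native uptake cannot be assumed on rich plates. Before the class, the instructor should confirm similar kinase levels in all strains and titrate each drug from around 10–20 μM, with a kinase-free control. Students should receive plates at the doses that inhibit the mutant and spare its parent over five days.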